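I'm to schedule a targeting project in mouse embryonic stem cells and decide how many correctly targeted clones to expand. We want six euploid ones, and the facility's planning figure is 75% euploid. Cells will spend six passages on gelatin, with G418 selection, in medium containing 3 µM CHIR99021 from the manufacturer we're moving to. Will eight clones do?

Eight gives six only on average, and I'd also be carrying a rate across a change of source. Matching labels don't ensure matching contents, so a long record with one product says little about the next. Pesticide testers face this when a pack is weaker than labelled: all their doses are low, however well they weigh.

My unverified pack is the inhibitor. If it lowers euploidy, I'll expand too few clones and find out at the end. In rat embryonic stem cells, an equally graded CHIR99021 from elsewhere can at least double aneuploidy in about three passages with growth apparently unchanged. The mechanism is unsettled, and for mouse cells this is only a suspicion.

I'll therefore schedule a comparison before fixing the number: one karyotyped vial, both products, three passages or more, and about 55 metaphases each. The working stock stays frozen. A rat-sized effect could mean needing 1.5–3 times as many clones, if clone yield follows bulk euploidy, and in that event I'll reorder the old product. Either way, I'll calculate from the fresh counts and add spares.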